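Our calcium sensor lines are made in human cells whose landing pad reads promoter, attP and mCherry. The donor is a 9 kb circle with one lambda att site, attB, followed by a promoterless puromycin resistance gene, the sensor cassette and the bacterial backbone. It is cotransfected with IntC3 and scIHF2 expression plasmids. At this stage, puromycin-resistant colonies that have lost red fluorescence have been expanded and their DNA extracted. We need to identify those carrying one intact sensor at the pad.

1. List the att sites on the donor, because they decide which map to draw. When a plasmid offers both attB and attL, IntC3 tends to insert it through attL, and primers designed for attB entry can miss the targeted clones. This donor has only attB, so ordinary attP × attB recombination is the right expectation and the standard screen applies.

2. Open the circle at attB and read around it. The locus should run genomic flank, pad promoter, attR, puromycin resistance, sensor, backbone, attL, mCherry and genomic flank. The backbone is included because a single crossover inserts the entire circle.

3. Compare the selection with this drawing. The pad promoter now drives resistance and is separated from mCherry, which fits the colonies you picked. Molecular confirmation is still needed, since a random insertion near another promoter and a silenced pad could give the same appearance.

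4. Amplify the upstream junction with a forward primer in the pad promoter and a reverse primer in the resistance gene. Amplify the downstream junction with a forward primer at the end of the backbone and a reverse primer in mCherry. Include parental DNA, donor plasmid and water, none of which should yield either product.

5. Subclone colonies that give both bands, because a picked colony can contain several lineages. Repeat the reactions and sequence the products, looking for attR upstream and attL downstream.

6. Run overlapping PCRs across the insert. These catch internal deletions or rearrangements that leave the junctions intact.

7. Perform a Southern blot with a donor probe and a digest whose fragment extends into the genomic flank. One band of the predicted size supports a single copy, whereas additional bands suggest tandem or random insertions.

8. Freeze the subclones that pass, and record that they contain the backbone so that later users have the correct map.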